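Most of the contacts with guanine are still there. That struck me in reading about the traditional E. coli polymerase mutant meant to stop the alarm molecule ppGpp from binding at one site. It tolerates DNA damage better than a more thorough mutant, possibly because it still binds some. Calling something a null evidently doesn't make it one.

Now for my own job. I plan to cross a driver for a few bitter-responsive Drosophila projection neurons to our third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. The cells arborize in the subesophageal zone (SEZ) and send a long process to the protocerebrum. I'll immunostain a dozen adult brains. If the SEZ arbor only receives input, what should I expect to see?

My first sketch has red dendrites below and green terminals above, with no green in the SEZ. But that treats a UAS construct without Gal4 as a perfect null, just as the altered binding site was treated. Leftover expression would be my equivalent of leftover binding, although only the reasoning carries over. There the error hides a function, whereas here it would invent one, making a pure dendrite seem to release transmitter.

I couldn't have deduced the location, but this reporter can give aberrant green SEZ staining with unrelated drivers, probably independently of Gal4. The evidence is slight, and our stock needs its own test.

So I should be prepared for green in both regions, perhaps in all twelve brains, even with no local output. I'll cross the stock to flies lacking Gal4 and stain and image both sets together, with identical settings. Background from the reporter should recur in those controls. Until I've seen them, I'll write only that the labeling suggests SEZ input and protocerebral output, noting that any SEZ puncta were left uninterpreted.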